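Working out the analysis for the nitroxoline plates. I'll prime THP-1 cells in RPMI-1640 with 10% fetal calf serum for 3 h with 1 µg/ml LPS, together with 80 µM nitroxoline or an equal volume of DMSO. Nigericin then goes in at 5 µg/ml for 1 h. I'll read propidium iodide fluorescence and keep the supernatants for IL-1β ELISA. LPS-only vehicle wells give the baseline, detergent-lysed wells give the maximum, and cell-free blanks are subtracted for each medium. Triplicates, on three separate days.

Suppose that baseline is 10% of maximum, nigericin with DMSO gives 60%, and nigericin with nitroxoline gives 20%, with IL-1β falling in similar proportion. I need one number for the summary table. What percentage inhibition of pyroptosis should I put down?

I first need to remove the baseline. Nigericin adds 50 percentage points with DMSO and 10 with nitroxoline, so the drug removes 40 of the 50.

If that proved wrong despite clean controls, what would I have missed? Nitroxoline is coloured, and cell-free blanks cannot reveal attenuation of the signal from stained cells. However, it absorbs mainly in the violet and blue, away from the usual green excitation and red emission of propidium iodide. It would have to hide about two thirds of the signal, and the matching fall in IL-1β independently argues against that.

I also wonder about poisoning, since there are no wells with LPS and nitroxoline alone. Membrane damage would raise propidium iodide uptake, making me underestimate protection, and the 20% reading leaves little room for it. Most cells would instead have to be intact but incapacitated within four hours. I cannot exclude metabolic effects or impaired priming, but these would change the explanation for reduced pyroptosis rather than its measured size.

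I would put down 80% inhibition, calculated as 100 × (60 − 20)/(60 − 10). I would label it baseline-corrected inhibition of nigericin-induced propidium iodide uptake with 80 µM nitroxoline present from priming, without claiming direct NLRP3 inhibition.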